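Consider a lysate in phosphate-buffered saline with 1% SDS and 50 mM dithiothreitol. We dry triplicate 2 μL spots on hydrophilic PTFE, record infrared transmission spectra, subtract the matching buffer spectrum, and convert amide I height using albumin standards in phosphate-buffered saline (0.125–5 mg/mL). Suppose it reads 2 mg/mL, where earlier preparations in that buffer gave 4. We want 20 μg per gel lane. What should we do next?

A 2 μL spot at 2 mg/mL delivers 4 μg of protein, along with roughly 20 μg of SDS, 15 μg of dithiothreitol and 20 μg of salts. Water leaves during drying, but the protein stays on the membrane. There is no wash, precipitation or transfer in which it could be left behind, and denaturation preserves the peptide bonds being measured.

The first question is whether the additives distort the signal, given that the standards lack them. SDS absorbs mainly in the C–H and sulfate regions, and neither dithiothreitol nor its oxidised form has an amide group. Neither has a strong band at amide I, near 1650 cm⁻¹, and the matching blank removes their small background. To conceal half the protein, a subtraction error would have to equal the signal from 2 mg/mL albumin, which is implausible for properly dried spots.

The second question is whether SDS changes how the spot spreads or alters the band shape through unfolding. Either could shift the response modestly relative to albumin. However, the earlier preparations were in the same buffer, so such a bias would affect them too and would not explain a twofold drop. Both readings also lie within the calibration range.

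Upstream, protein could have been left in a pellet, or the preparation could have started with fewer cells or more buffer. These are the likely explanations for the difference, and each means that the tube really contains less protein per microlitre.

The next step is therefore to accept 2 mg/mL and load 10 μL of lysate per lane, instead of the previous 5 μL. Adding 3.3 μL of 4× sample buffer gives about 13.3 μL, which fits most mini-gel wells. Any earlier preparations run alongside can be brought to the same volume with lysis buffer. No cleanup or new calibration is needed.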